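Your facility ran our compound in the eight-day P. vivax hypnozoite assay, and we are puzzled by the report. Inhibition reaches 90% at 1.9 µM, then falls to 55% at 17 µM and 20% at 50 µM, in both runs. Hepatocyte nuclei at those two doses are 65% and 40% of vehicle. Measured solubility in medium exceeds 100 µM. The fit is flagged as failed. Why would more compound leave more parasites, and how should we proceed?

Most likely, toxic doses leave damaged parasites uncleared. Hypnozoites stay countable until removed, which appears to need healthy hepatocytes, although the mechanism is unproven. Your rebound tracks nuclei loss, and precipitation is unlikely, so the compound may still be selective.

1. Ask us to refit without 17 and 50 µM, keeping them plotted as cytotoxic. The EC50 is probably below 1.9 µM. We should also report the concentration causing 20% nuclei loss.
2. Check that inhibition holds in both runs at doses with normal nuclei, since even 15 to 20% loss can reduce counts nonspecifically. To confirm, repeat with threefold dilutions from 50 µM in duplicate.
3. Have us review the top-dose images for true UIS4-positive vacuoles containing parasite DNA, and confirm that counts weren't divided by nuclei, which inflates the rebound. Any "parasites" in uninfected wells at 17 and 50 µM would indicate debris or compound fluorescence.

Real parasites at those doses aren't necessarily alive. A day 12 readout allows more clearance, but may not resolve toxic wells.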